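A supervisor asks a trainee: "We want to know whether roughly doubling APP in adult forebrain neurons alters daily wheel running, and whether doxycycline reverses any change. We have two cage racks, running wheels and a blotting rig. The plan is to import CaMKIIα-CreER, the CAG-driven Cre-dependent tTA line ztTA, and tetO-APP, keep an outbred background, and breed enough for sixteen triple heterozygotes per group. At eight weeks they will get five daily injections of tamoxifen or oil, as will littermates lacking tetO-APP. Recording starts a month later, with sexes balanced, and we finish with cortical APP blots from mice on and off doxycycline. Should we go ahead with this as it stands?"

Tamoxifen can alter activity through estrogen receptors, but you allow a month for recovery and treat the littermates too. CreER can recombine without it, which the oil groups should reveal. tTA can itself damage forebrain neurons, depending on background, but that is accounted for provided the littermates lacking tetO-APP carry both CreER and ztTA. Doxycycline affects gut flora and palatability as well as tTA, and putting those same littermates through the reversal phase covers that.

These comparisons can attribute a change to APP, but nothing yet establishes how much APP you will get. The ztTA line does more than relay the Cre signal, because its output also sets how strongly tetO is driven. As I recall, the common tetO-APP lines give many times the endogenous level with CaMKIIα-tTA, and that figure would not transfer to a different driver anyway. Weak tTA expression or patchy recombination could leave you with almost no increase, while strong expression could overshoot a doubling. An outbred background may add variation between animals.

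With blots only at the end, you would discover this after paying for everything. If each transgene comes from a heterozygous parent, one pup in eight is a triple, so just the tamoxifen and oil groups require about 250 pups. That is a large commitment for two racks, and unchanged running would say little if APP had barely risen.

I would not breed the full cohort yet, because the risk of testing the wrong dose of APP is substantial and cheap to check. Use the first few triples for cortical blots after oil, tamoxifen, and tamoxifen followed by doxycycline, comparing them with APP-negative littermates using an antibody that recognizes mouse and transgenic APP equally. Scale up once you see roughly a doubling that doxycycline suppresses.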